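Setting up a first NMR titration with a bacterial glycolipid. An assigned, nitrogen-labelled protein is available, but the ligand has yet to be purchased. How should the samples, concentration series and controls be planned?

Choose the ligand first, because its solubility determines the experiment. Buy the smallest compound that disperses well and contains the part your protein recognises. A soluble headgroup or oligosaccharide is easiest for sugar recognition. If the acyl chains matter, generally use a homogeneous glycolipid in DPC micelles or small bicelles. For a soluble lipid A-binding protein, start with purified smooth LPS: its O-antigen improves dispersal, whereas rough forms can appear inactive even in detergent. A few milligrams from one lot should suffice.

Use 50 to 100 µM protein in 20 mM phosphate or MES, 50 to 100 mM NaCl and 5 to 10% D2O, near pH 6.5 or your assignment conditions. Allow 550 µL per 5 mm tube. For micelles, first check that the protein tolerates about 20 mM DPC, then disperse the dried lipid in it with warming and sonication.

Prepare two samples with identical protein and detergent concentrations, one without ligand and one with the maximum amount. Record both, then intermix them to obtain HSQCs at roughly 0, 0.25, 0.5, 1, 2 and 4 equivalents without dilution. Weakly binding sugars may need several millimolar. For smooth LPS, omit detergent and work upwards from 0.1 to about 0.8 mg/mL, looking for small shifts without saturation. Some proteins instead lose signal across a whole domain, so check before each addition.

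If using detergent, the essential control is protein with detergent alone, which is also your reference for shifts. Add an unrelated lipid of similar charge to test specificity, and match the endpoint pH within 0.05 units, since drift mimics binding. Measure intensities as well as shifts, because binding to aggregates may show only as signal loss.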